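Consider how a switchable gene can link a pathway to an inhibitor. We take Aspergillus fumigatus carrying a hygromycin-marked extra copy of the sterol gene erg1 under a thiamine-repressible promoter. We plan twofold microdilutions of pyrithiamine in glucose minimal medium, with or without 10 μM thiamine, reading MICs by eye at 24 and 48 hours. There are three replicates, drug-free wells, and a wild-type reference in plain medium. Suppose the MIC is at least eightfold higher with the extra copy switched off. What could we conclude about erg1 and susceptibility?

Let's start with what a promoter-switch assay relies on: the switching compound must leave the drug's action alone. That is reasonable for thiamine with a sterol inhibitor such as terbinafine. Pyrithiamine, however, is a thiamine analogue that works by disrupting thiamine supply and use. Our switch is its antidote, competing for uptake and activation and supplying the cofactor the fungus lacks.

Is 10 μM enough to matter? Pyrithiamine typically inhibits susceptible Aspergillus in minimal medium at roughly micromolar levels or below, so we are adding ample competitor. An eightfold or greater MIC rise is readily expected with no change in erg1. Our wild type cannot expose this because we grow it only in plain medium.

We also assume the drug leaves the switch alone. Yet phosphorylated pyrithiamine can bind the thiamine riboswitch that commonly controls these constructs, so the extra copy may be partly repressed in our supposedly active condition.

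We can therefore conclude nothing about erg1 from this shift, whose likeliest cause is direct thiamine rescue. We should test the wild type with and without 10 μM thiamine, expecting a similar rise. To test erg1 itself, we should use a thiamine-independent switch such as Tet-On, with matching wild-type controls.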